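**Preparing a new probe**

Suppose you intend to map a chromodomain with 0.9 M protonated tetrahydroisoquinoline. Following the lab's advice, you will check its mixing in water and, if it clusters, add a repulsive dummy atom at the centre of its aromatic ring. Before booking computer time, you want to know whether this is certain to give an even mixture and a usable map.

An occupancy map can be read against the nominal concentration only if the bulk is evenly mixed. Despite its charge, protonated isoindoline fails that condition when layered around a protein near 1 M in GAFF2/TIP3P. With the dummy it distributes evenly, and the dummy is the likely reason, but success with another probe has to be established.

1. **Run about 20 ns without protein, with probes and counterions placed randomly at 0.9 M.** This removes the starting layer as an explanation.
2. **Inspect cluster sizes, ring-centre radial distributions and ring angles.** These reveal persistent association and whether it resembles stacking. An evenly mixed probe needs no modification.
3. **For persistent clusters, try the dummy with Rmin = 12 Å and ε = 0.0001 kcal/mol.** Enter 6 Å in Amber, which expects Rmin/2. Zero its charge and its interactions with other atom types so that it acts only between probes.
4. **Repeat with everything else fixed.** This settles whether the dummy works for your molecule.
5. **Add the protein and inspect the pocket.** The repulsion could prevent several probes from sharing it.
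6. **Recheck the bulk, since the surface can affect mixing.** Book production when both checks pass.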